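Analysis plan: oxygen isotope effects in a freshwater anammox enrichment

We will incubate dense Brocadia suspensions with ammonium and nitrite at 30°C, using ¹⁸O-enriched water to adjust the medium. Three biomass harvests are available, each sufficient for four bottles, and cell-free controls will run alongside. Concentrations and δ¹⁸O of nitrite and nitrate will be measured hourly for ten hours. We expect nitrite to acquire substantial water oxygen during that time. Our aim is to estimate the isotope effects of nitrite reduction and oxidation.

A joint fit to unlabelled and strongly labelled bottles is the usual choice, but it would conceal any dependence of the estimates on the label. Labelling magnifies errors in modelled exchange, which the isotope effects can absorb while still fitting well.

We will therefore split each harvest across unlabelled, +25, +55 and +110‰ water and fit every bottle separately. In the mass balances, exchange will be k(δwater + εeq − δnitrite), with εeq fixed at 12‰ and k equal to the cell-free rate plus a fitted biological rate. New nitrate will follow ⅔δnitrite + ⅓δwater − E, where E = ⅔εoxidation + ⅓εwater and εwater describes water incorporation. Isotope-effect priors will allow either sign and be compared with posteriors.

Every parameter will be plotted against water δ¹⁸O, including E, whose precision does not exclude bias. We will pool only if no trend appears. Otherwise, we will refit at several common fixed k values and report remaining drift as model uncertainty. We will then favour unlabelled estimates, without claiming they are unbiased, and use strongly labelled bottles mainly to constrain exchange.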